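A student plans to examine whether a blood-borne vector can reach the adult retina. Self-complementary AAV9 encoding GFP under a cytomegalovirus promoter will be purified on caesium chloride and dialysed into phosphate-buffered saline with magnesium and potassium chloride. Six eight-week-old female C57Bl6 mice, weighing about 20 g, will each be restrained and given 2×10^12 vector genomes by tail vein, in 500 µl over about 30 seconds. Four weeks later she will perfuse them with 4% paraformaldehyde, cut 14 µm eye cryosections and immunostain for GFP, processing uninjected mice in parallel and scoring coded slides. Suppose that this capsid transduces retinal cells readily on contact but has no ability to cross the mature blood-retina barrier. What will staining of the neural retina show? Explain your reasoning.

Follow a capsid from the tail vein. Within seconds it passes through the heart and lungs and reaches the eye. In retinal vessels it meets endothelial tight junctions. It may escape the fenestrated choroidal capillaries, but then meets the sealed pigment epithelium.

Could the injection open a way through? Your 500 µl is roughly a third of the mouse's blood volume, so the capsid arrives during a real volume load. However, hydrodynamic delivery takes about 2 ml in five to seven seconds, roughly twenty times your flow rate, and even that acts mainly on the liver. Here, compliant veins absorb much of the load, and the dialysed, near-isotonic vehicle gives no osmotic shock. A pressure surge sufficient to open retinal junctions is unlikely.

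The capsid keeps circulating for hours to days, meeting the same closed barrier until it is cleared or enters other tissues. By fixation at four weeks, any GFP reflects cells it entered long before.

You should therefore expect essentially no specific GFP in the neural retina, matching the uninjected mice. The choroid, ciliary body and extraocular muscles may stain, as might occasional vessel walls or pigment epithelial cells reached from the blood side, but none of that requires crossing.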